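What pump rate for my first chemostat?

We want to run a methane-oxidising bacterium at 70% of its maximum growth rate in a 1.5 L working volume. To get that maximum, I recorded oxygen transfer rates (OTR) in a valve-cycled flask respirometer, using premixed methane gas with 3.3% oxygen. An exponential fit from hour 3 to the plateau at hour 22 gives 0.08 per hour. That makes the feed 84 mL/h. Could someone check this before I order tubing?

The arithmetic is right, but 0.08 is probably too low. In such oxygen-poor gas, OTR eases into its plateau over hours, so your window very likely includes restricted growth. Fitting up to the plateau only works with the abrupt transition typical of air.

Your small headspace oxygen supply dips whenever the valves shut and declines further as the culture respires faster. This erodes the driving force for transfer and probably helps round the curve. You can look for both effects in the raw signal.

Replot as ln(OTR) against time and discard everything after the initial straight section. Call its slope μ, in reciprocal hours. Your feed is then 0.7 × μ × 1,500 mL/h. Any percentage error in μ passes directly into that setting.

Before ordering, repeat with a smaller fill. It should bend later and plateau higher while giving the same early slope. Evidence on the rounding is limited, and oxygen affinity may also be involved, so treat μ as the rate under this gas and verify it in the reactor.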